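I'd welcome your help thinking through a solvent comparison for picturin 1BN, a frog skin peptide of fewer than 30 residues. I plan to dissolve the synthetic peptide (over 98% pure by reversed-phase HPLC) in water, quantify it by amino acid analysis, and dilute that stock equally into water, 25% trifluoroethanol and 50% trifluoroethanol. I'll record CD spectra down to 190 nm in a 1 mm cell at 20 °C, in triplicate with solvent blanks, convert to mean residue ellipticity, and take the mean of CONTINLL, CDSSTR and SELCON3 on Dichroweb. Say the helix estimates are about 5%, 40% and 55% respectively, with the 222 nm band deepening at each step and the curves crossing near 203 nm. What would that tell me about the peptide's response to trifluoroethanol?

I begin with what far-ultraviolet CD senses, which is mainly the geometry of the backbone amides. If trifluoroethanol induced no helix, I would expect all three spectra to keep a disordered shape, with a minimum near 198 nm and little signal at 222 nm. A progressively deeper 222 nm band, with a crossing near 203 nm, is characteristic of a coil-to-helix shift.

Could something else give that signal? Trifluoroethanol is achiral, transparent enough here and subtracted in the blanks. Residual trifluoroacetate can add absorbance and noise at short wavelengths, but has no CD of its own. Aromatic side chains or impurities below 2% would be far too weak to mimic a change of about 50 percentage points of helix. A concentration error in the shared stock would scale all three curves together, while substantial aggregation or peptide loss would tend to spoil the common crossing.

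I also ask whether the percentages reflect the algorithms. Their reference sets consist largely of folded proteins, which are imperfect models for short peptides, and averaging three programs does not remove a shared bias. That could shift the estimates by roughly five to ten percentage points. It would not plausibly create the 35-point rise from water to 25% trifluoroethanol, and even the smaller second rise is supported by the 222 nm band before any fitting.

I would conclude that picturin 1BN is largely disordered in water and becomes substantially helical in trifluoroethanol, with most of the observed gain reached by 25% and a further increase at 50%. The crossing is consistent with an approximately two-state coil-to-helix equilibrium at the residue level. I would report 5%, 40% and 55% as approximate averages over residues and molecules. They show a clear capacity to form helix in this solvent, although the structure in a membrane would need its own measurement.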